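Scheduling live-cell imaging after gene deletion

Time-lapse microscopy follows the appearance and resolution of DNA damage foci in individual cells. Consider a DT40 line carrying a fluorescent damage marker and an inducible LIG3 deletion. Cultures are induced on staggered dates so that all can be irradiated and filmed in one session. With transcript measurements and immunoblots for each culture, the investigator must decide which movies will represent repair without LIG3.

Measure ligation in a whole-cell extract from each culture, and select those that have lost activity without becoming apoptotic. These are typically 3 to 3.5 days past induction. An immunoblot would wrongly disqualify them, because the band outlasts function by days. It would favor older cultures, in which apoptosis can masquerade as poor repair.

Allow 0.5 to 2 µg of extract to join 50 ng of cohesive-ended linear plasmid for an hour at 25°C in buffer containing ATP and magnesium. After deproteinization and electrophoresis, divide the signal in circles, dimers and multimers by that signal plus the remaining substrate. Dilutions of uninduced extract convert this fraction into residual activity. A true loss persists with tenfold more extract and is reversed by purified LIG3.

No immunoprecipitation is needed, since LIG3 dominates this reaction. Foci may nevertheless resolve normally, because intact cells also use LIG4 and LIG1. The persistent band is unexplained, and experience differs among laboratories. Establish the timing locally, and test your buffer's specificity with ligase-deficient extracts.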